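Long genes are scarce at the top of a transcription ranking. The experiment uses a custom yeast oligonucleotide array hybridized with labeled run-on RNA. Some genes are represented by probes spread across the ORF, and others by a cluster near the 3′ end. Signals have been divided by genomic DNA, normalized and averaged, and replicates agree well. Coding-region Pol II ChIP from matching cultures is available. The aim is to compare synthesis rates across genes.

**Likely cause:** Run-on measurements can lose more signal with increasing ORF length than polymerase occupancy explains. Genomic DNA never undergoes run-on labeling, so it cannot control for this. Matching the two layouts' averages also leaves the slope within each layout.

**Diagnosis:** Express both assays as z-scores of log2 signal over their common genes, noting the run-on log2 mean and SD. For each layout separately, draw one lowess curve per assay against length. Use a 20% span, or more if the curves wobble. Let d be the run-on curve minus the ChIP curve. If d is near zero throughout, no correction is warranted.

**Remedy:** Give each gene the log2 rate (run-on z − d) × SD + mean, using d at its length, and rebuild the ranking. Avoid subtracting individual ChIP values, which would remove real transcription differences.

**Verification:** The remaining length dependence should resemble ChIP's, which is assumed genuine. The procedure derives from just one yeast array platform, so compare Spearman correlations with independent occupancy data and H3K36me3 before and after applying it.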